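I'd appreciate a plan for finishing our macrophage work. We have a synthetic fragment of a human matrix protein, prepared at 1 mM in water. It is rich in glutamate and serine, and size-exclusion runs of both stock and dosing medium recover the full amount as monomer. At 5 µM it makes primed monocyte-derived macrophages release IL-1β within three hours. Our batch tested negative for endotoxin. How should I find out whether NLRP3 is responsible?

You can use the standard inhibitor experiment with your present stock.

The solvent becomes a concern when a hydrophobic peptide, such as candidalysin, stays in water as microparticles. Its activity is then underestimated, and engulfed material can switch on NLRP3. The remedy there is to start from powder in neat DMSO. Laboratories differ on that effect, so it is something to check by microscopy with any poorly soluble peptide. Your fragment, however, is recovered entirely as monomer from the medium you dose with. It demonstrably dissolves, and water is appropriate.

1. Prime the macrophages as before, keeping cell density and timing constant. Include primed wells that receive only the matching volume of water.
2. Dilute the stock in serum-free medium to twice each final dose, and add 50 µL to wells containing 50 µL. Cover about 0.1–10 µM, extending upward if needed.
3. Collect supernatants after three hours and measure IL-1β and LDH. Include fully lysed cells as the LDH maximum.
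4. Select a concentration where cytokine release is still climbing. Heavy cell damage can distort the top of the curve.
5. Pretreat for one hour with 2 µM MCC950 or its vehicle, then add the fragment. Run nigericin with and without inhibitor to show that the block works, and include inhibitor alone to reveal any toxicity.
6. Immunoblot the supernatants for mature 17-kDa IL-1β, because an ELISA may also detect precursor leaking from damaged cells.
7. Repeat with cells from several donors, comparing treatments within each donor.

If MCC950 suppresses mature IL-1β from both the fragment and nigericin, conclude that the response is NLRP3-dependent on inhibitor evidence. If it suppresses only nigericin, your fragment probably uses another route. If nigericin is unaffected, fix the assay before interpreting it. A knockout would strengthen the conclusion.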